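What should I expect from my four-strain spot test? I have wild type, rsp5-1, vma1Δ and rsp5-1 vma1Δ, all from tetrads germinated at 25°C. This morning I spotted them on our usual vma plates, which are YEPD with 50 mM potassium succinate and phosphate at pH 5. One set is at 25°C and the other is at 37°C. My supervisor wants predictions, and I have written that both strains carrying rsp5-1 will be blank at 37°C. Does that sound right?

Best answer: YEPD buffered to pH 5 suppresses the temperature sensitivity of rsp5-1, and of glc7-12 too. Predict clear growth for your rsp5-1 single mutant at 37°C, though perhaps with smaller colonies than wild type. The strain that should barely grow is rsp5-1 vma1Δ. That contrast lets you see the interaction: express growth relative to wild type on that plate, and ask whether the double falls below the product of the singles. The evidence is qualitative, so also spot rsp5-1 and wild type on unbuffered YEPD, where only the mutant should fail at 37°C.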